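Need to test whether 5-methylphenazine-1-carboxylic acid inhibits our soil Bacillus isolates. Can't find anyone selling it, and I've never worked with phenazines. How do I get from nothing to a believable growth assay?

I'd ask a chemist to make a few milligrams by N-methylating commercial phenazine-1-carboxylic acid (PCA), following a published preparation. The product, 5MPCA, is unstable, so confirm identity and purity by LC-MS, store it dry, dark and frozen, and dissolve it just before use.

Meanwhile, practice with phenazine methosulfate, a purchasable analog. Test twofold dilutions from about 500 µM in triplicate, starting near 5 × 10^5 cells/mL, and follow OD600 for 24 hours on three separate days. Include solvent, PCA and cell-free color controls, and measure how long 5MPCA survives in your medium.

Without a chemist, request E. coli expressing phzA-G, phzM and a late-frameshifted phzS, and grow it at 30 °C under selection. Its filtrate contains 5MPCA plus derivatives, but results vary between labs, so check by LC-MS. Test it from undiluted, with aeration, against empty-vector filtrate, matching antibiotic carryover and adding 5 mM dithiothreitol to both to boost activity. Check that your isolates tolerate both additives.

A Pseudomonas aeruginosa phzS mutant (BSL-2) may leave little 5MPCA in broth, but you can spot your isolates beside it on agar. Stronger inhibition than beside a phzM mutant implicates 5MPCA, though it won't give you a dose.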